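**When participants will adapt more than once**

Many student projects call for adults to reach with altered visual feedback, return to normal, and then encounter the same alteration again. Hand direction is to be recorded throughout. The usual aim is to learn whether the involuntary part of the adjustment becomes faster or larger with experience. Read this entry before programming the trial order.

1. **Use clamped feedback or aim reports in both exposures.** For a clamp, fix the cursor 15° off target and have participants ignore it and reach straight. For reports, subtract stated aim from hand angle. Interleaved no-feedback probes can rise faster the second time despite a shrinking aftereffect. Although that rise is known only from marginal, retrospective evidence, do not score it as implicit savings.

2. **Finish each exposure with ten no-feedback cycles through the targets.** These expose losses that probes can miss. After washout with feedback, adults' aftereffects are around 3–5° smaller.

3. **Wash out with feedback until the hand returns to baseline.** Withholding feedback largely avoids the attenuation but leaves adaptation behind, which can resemble savings.

4. **Match the pauses and analysis windows.** Use cycles 3–7, the last ten exposure cycles and the first aftereffect cycle, because an aftereffect alone cannot show early speed.

5. **Schedule a first-exposure control.** Washout feedback suppresses later adaptation by itself. Give another group matched veridical practice before their first perturbation, and use their curve as the reference for relearning.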